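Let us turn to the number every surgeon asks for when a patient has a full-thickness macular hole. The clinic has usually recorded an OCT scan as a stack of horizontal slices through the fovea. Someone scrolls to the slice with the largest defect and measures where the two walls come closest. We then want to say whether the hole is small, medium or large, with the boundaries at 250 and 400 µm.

Now picture that hole from the front. It is often oval, and only about a quarter of the time does its long axis lie near horizontal. The diameter we want is the waist along that long axis. Scrolling moves your slice up and down but never turns it, so even an expert tends to read low.

You therefore have to turn the slice. Center about 24 radial sections on the hole, and discard the set if it is decentered. Switch to the 1:1 µm display, find the widest meridian, and measure the narrowest gap within it, parallel to the pigment epithelium and away from any operculum.

What if the stack is all you have? With a standard raster, expect to be about 50 µm short on average, and probably less with a dense one. A standard reading within about 40 µm below a boundary more likely belongs above it. Give the raw number, the scan mode and the probable group.

That allowance rests on limited evidence, so check it by scanning some of your own patients both ways. Radial sizing has not been shown to predict surgical results better, and when you compare with trials that measured horizontally, you should keep your horizontal values unadjusted.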